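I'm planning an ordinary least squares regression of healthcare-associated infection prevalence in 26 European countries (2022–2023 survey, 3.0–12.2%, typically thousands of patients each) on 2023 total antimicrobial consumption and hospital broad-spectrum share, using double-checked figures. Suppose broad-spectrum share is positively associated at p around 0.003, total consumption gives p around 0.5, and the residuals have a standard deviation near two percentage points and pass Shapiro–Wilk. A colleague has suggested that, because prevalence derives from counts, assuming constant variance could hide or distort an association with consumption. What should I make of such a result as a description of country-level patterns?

Turning counts into percentages does make precision depend on sample size and prevalence, so your colleague's mechanism is real. At 7% prevalence, though, the binomial standard error is about 0.8 percentage points with 1,000 patients and 0.36 with 5,000. Those correspond to variances of roughly 0.65 and 0.13, against your residual variance of about 4. Most of the scatter therefore lies between countries. Clustering within hospitals raises the sampling contribution, but it would have to become both large and very uneven to matter. Appropriate weights would be fairly similar, and are very unlikely to turn p around 0.5 into persuasive evidence. A simple binomial model would do worse by ignoring the extra scatter and overstating precision.

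Entering both predictors together also does something beyond fitting them: each is assessed with the other held fixed. They may be correlated, but the clear result for broad-spectrum share argues against overlap so severe that the model cannot distinguish them.

You can take the result at face value as a country-level description, and ordinary least squares is reasonable. Countries with a higher broad-spectrum share tend to have higher infection prevalence at a given total consumption, while total consumption shows no clear additional linear association. Report both slopes with confidence intervals, since the consumption interval will show how large an association remains compatible with these 26 countries.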